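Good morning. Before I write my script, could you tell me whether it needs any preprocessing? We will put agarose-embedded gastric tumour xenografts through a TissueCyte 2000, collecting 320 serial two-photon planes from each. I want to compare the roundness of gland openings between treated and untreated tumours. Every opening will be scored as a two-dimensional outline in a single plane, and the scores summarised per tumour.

You can use the planes as they come. Tumour stacks cut in agarose on the TissueCyte 2000 do slide sideways, by as much as a few hundred microns between the first and last planes. That matters when an angle, path or shape is assembled across many sections.

Each of your scores comes from one plane, however, and shifting that plane changes neither an outline's area nor its perimeter. Segment the openings, calculate 4π × area/perimeter², and summarise by tumour. Go ahead and compare the groups without drift correction.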